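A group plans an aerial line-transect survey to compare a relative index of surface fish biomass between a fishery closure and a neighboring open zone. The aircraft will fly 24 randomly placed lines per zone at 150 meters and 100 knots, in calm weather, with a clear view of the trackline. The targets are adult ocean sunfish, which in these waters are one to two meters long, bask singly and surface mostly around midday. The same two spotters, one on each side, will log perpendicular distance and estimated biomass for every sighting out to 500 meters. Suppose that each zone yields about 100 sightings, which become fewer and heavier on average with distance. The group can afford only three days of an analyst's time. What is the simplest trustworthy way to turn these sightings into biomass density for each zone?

My first thought is to estimate fish density by ordinary distance sampling and multiply by mean weight. But the sightings get heavier with distance, so their plain average would probably overstate the typical fish. These animals bask singly, which rules out school size, but a two-meter fish should stay visible farther out than a one-meter fish.

I could put weight into the detection model and scale up each fish accordingly. That, however, assumes the spotters judge weight equally well at every range, and nothing here establishes it. If they overestimate distant fish, I would see the same trend and could get a well-fitting but biased model. Weighting the distances by biomass has the same weakness.

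Both explanations point me toward mean weight at the trackline, where size selection should be weakest and the view is closest. Regressing weight on distance estimates that without my having to decide between them, and about 100 sightings per zone should support it.

Could the trackline itself mislead? The clear view, calm water and large targets at 150 meters make substantial misses unlikely. Random lines handle placement, and a constant proportional error from the same spotters cancels in the comparison. Submerged fish cancel only if similar fractions are basking, so flight timing matters.

I would therefore use conventional distance sampling separately in each zone, fitting a half-normal or hazard-rate curve. Biomass density is the number of sightings times mean weight predicted at zero distance, divided by twice the total line length times the effective strip half-width. I would use a log-link regression for weight and bootstrap whole lines for intervals on each density and their ratio. My one precaution is to alternate zones within the same midday windows.

I expect lower densities than the raw mean weight would give, and I am fairly confident this yields a sound surface index within three days.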